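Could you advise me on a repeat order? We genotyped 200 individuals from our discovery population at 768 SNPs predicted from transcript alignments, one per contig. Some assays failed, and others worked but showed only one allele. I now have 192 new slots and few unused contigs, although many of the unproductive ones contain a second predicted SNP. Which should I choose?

Give failed contigs the same priority as unused ones, choosing sites clear of the old oligos. Put contigs that showed one allele last, whatever their design scores. Failure is probably local to the assay, whereas a monomorphic result suggests misleading reads that may also underlie the second SNP. Treating both outcomes alike therefore wastes slots. Expect roughly your first array's yield from failed or unused contigs, and about two-thirds of that from monomorphic ones. Evidence for this ratio is limited, so compare usable markers per assay across the groups after your run.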